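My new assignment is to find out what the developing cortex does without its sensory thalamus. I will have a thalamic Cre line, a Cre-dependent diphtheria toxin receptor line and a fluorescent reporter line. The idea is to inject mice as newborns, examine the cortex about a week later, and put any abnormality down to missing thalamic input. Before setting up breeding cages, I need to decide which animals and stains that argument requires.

Above all, I need reporter brains from the day of injection, alongside the endpoint set. Slc6a4-Cre (208Ito) shows why. It gives a dim layer 6 signal at birth that is undetectable a week on, yet dosing newborns costs somatosensory layer 6 around half its Tbr1-positive cells. Late images alone would hide that from me. If my line is a different one, I should check it for the same behavior.

Next I'll count everything that lights up at either age, however weakly. For cortex I can use strips 850 μm wide. Each result will be 100 × ablated count / control count, and my controls must be Cre-negative pups given toxin too. I can't substitute brightness for counting, since the weakly labeled visual thalamus in that line barely shrinks, if it does at all.

Where I find an unplanned deficit, I'll stain for the receptor at the injection age, to see whether direct killing is plausible. I'll also need separate pups for each day of a cell-death series. In the Slc6a4 cross, dying cells in layers 5–6 rise severalfold, though variably, around days five and six, and mostly subside by seven. Even daily samples can miss a loss, so the survivors get the final say.

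A mixed lesion would mean two more experiments. First I'd make the thalamic lesion without Cre, by electroporating the receptor into the thalamus on embryonic day 11.5 and injecting at birth. Uneven transfection means that this can confirm which way the effect goes, but not how large it is. Then I'd remove the unplanned population by itself. For layer 6, bench experience suggests that cortical electroporation at that same stage should serve, though I'd believe a negative result only with comparable depletion.

I'll breed for both imaging ages now, and regard everything labeled at injection as possibly damaged until I have counted it.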